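Glance at rising nitrite in a dilute culture fed benzene and nitrate, and you might announce that the benzene is disappearing. It may not have been touched. Other members of the community can make nitrite first, probably while living on vitamins in the medium. You have to measure benzene itself.

Or count colonies from disinfectant-treated tap water and call them all mycobacteria. Where the water has stagnated, most may be other survivors, and you find out only by identifying some. Each time, we have given one contributor's name to the work of several. Now try a case from microscopy.

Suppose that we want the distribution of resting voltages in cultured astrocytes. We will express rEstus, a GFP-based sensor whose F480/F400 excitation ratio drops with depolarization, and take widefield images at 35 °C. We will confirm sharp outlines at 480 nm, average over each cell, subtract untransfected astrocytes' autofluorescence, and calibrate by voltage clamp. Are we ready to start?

Notice that we are about to call a sum over the whole cell "membrane fluorescence". Whatever else shines there gets that name too. Our nitrite, our colony count, is the 400 nm signal, and our bystanders would be sensor molecules inside the cell.

In HEK293T cells, internal spots can be bright at 400 nm while barely showing at 480 nm, probably because acidity changes what the chromophore absorbs. They don't report surface voltage, and they drag the ratio down. For astrocytes this is only a suspicion, but if it holds, we could discover a "depolarized subpopulation" that simply stores more sensor.

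So look before running. Neither sharp outlines nor sensor-free controls address that signal. Inspect both channels in a few astrocytes, and widen a rim selection inward, which should lower the ratio if the spots matter. For the voltages, draw narrow membrane bands at 480 nm, omit parts touching 400 nm spots, and read both channels from those same pixels, including in the cells you clamp.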